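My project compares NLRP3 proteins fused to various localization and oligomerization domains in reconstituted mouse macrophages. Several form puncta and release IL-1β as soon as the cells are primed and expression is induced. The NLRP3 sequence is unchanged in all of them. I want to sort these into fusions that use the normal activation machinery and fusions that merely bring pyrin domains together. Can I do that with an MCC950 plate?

The usual approach treats MCC950 resistance as proof of NACHT bypass, and it could misclassify your punctate fusions. Forced clustering seems to loosen the closed conformation that the drug stabilizes, so even pretreated, unmutated NLRP3 can escape.

Sort them by two other criteria. First, ask whether a Walker A mutation, which prevents ATP binding, abolishes activity. Second, titrate 0.5–2.5 µM oridonin, 0.1–0.5 µM RRx-001, 1.5–6 µM CY-09 and 0.3–1.25 µM G5 beside MCC950. Dose half an hour ahead of LPS and inducer, sample after about 11 hours, and express IL-1β as a percentage of each fusion's vehicle value. Discard doses that inhibit a trimerized pyrin domain, and validate MCC950 on R258W and nigericin-stimulated wild type.

A fusion that needs ATP binding and responds to the other compounds uses its NACHT domain, however flat its MCC950 curve. One that needs no ATP binding and resists everything probably just gathers pyrin domains. The evidence covers few constructs and the mechanism is inferred, so test each fusion.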